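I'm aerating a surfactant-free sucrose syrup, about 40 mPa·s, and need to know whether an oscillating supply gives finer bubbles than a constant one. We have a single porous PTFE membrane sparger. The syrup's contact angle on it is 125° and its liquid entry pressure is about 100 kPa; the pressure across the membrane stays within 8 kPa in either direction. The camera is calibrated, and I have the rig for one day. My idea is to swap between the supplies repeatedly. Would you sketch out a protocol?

Swapping back and forth is a sound design for this rig. I would advise against it if a viscous liquid wetted the sparger. In that case reverse pulses appear to pull liquid into the pores, and later constant-flow bubbles stay undersized for half an hour or even until the material is dried. Your syrup beads up on PTFE, however, and your largest pressure difference is less than a tenth of what it takes to force it inside. The pores will stay filled with gas, so you can use interleaving to protect against warming and evaporation.

First, fill the vessel, cover it loosely and let it reach working temperature. Run constant air until the bubble size is stable.

Second, find the settings that deliver equal mean gas flow through the vessel in both modes. Measure at the outlet, since some oscillators vent part of their supply.

Third, schedule about eight pairs of recordings across the day. Each pair contains both modes. Have half begin with constant air and half with oscillation, and shuffle the pairs.

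Fourth, after every change, let the previous bubbles clear and the flow and size settle. Record for the same length of time, noting temperature and syrup level. There is no need to dry the membrane between recordings.

Fifth, extract a number-mean diameter from each recording using one set of image thresholds. For each pair, calculate one minus the ratio of the oscillating diameter to the constant-flow diameter.

Sixth, plot those reductions against time and order within the pair, as you would for any crossover, and overlay the size distributions for the two modes.

Finally, report the average reduction and its scatter. Describe the pairs as repeated measurements on one membrane and one batch of syrup. A claim about such spargers in general would need further membranes and batches.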